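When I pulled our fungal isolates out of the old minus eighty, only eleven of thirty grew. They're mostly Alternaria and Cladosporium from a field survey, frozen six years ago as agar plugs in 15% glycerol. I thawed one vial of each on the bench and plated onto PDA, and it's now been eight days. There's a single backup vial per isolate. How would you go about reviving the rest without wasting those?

Leave the backups frozen for now, and work on the first plates and vials. Both genera normally show within a week, but a few injured survivors can take two or three. The likeliest causes are warming episodes in the old freezer or plugs frozen with few spores, and the backups probably share that history, so they need gentler handling.

1. Keep the nineteen plates for another two weeks at 20 to 25°C, protected from drying. Check the plugs under a dissecting microscope, turn them onto fresh agar, and transfer any emerging hyphae.
2. If you kept the thawed vials, spin down the liquid and plate the sediment, because spores often wash off the plugs. Put any spare plugs into dilute malt or potato dextrose broth.
3. Subculture and bank the eleven survivors. Once that is done, use a couple of their backups to rehearse the method below. Check the records too, since failures clustered in one box suggest warming, while clustering by freezing date suggests preparation.
4. Open the remaining backups three or four at a time, starting with the least valuable. If you can chip out a plug with the vial on dry ice, return the rest still frozen. Otherwise, thaw in a 30 to 37°C water bath just until the ice disappears, which is usually kinder than bench thawing, and use everything immediately.
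5. Split the material between half-strength PDA or potato carrot agar and a few millilitres of dilute broth. Blot the plugs, tease them apart and lay them mycelium side down. Spread the glycerol on its own plate. Allow four weeks before giving up.

Compare anything that grows with the original records, especially Cladosporium, which is a common airborne contaminant. An unopened plate won't reveal contamination during handling, so leave a blank one open while you work.

For isolates that stay dead, ask collaborators for duplicates or try dried survey material, treating recoveries as new isolates. Keep the dead plugs, as they may still yield DNA. Store new stocks from well-sporulating cultures, with several vials split between two freezers.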